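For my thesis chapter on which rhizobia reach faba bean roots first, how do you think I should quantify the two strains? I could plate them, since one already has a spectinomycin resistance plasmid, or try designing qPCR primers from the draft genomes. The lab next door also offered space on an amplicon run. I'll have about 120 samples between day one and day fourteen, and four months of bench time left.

I'd plate them, because it counts live cells and detects the small early numbers that decide who arrives first.

Select spontaneous resistant derivatives, say rifampicin for one and streptomycin for the other (typically 50 and 200 µg/ml), so both are counted directly. Allow a month to check cross-resistance and fitness against the parents, and ideally swap the markers.

Some wild rhizobia lose even par-stabilised plasmids and so look falsely uncompetitive. Before relying on yours, inoculate that strain alone, plate day-fourteen roots without antibiotic and patch at least 100 colonies onto spectinomycin. Nearly all should grow.

Wash roots identically, homogenise and plate dilutions on selective TY, including undiluted extract early on. Plate the inoculum too, and concentrate your sampling in the first three days.

Freeze half of each homogenate for qPCR, which becomes the better choice if the markers cost fitness, though it is less sensitive and counts dead cells. I'd skip the amplicon run, since 16S probably won't separate your strains.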